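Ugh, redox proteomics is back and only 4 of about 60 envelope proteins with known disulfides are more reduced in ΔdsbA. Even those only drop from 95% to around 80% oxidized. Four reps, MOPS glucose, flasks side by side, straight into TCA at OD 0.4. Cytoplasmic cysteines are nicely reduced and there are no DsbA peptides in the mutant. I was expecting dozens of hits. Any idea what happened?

I suspect the aeration. Some substrates form disulfides without DsbA, probably by air oxidation. If that outpaces growth, percent oxidation barely moves, even in matched flasks. Your controls argue against bad trapping or the wrong strain.

Regrow both strains from thin inocula in completely filled screw-cap tubes, alongside an aerated pair, and quench immediately on opening. Before repeating the proteomics, check by AMS shift that OmpA becomes much more reduced only in the oxygen-limited mutant. Not every substrate need respond.

Many substrates are also degraded while reduced. Check protein abundance in your existing data using peptides without cysteines (or unenriched input), including proteins missing entirely from the mutant. Depletion of known substrates would support this, although flagellar proteins also fall through transcriptional feedback.

If neither explains it, check for added cystine or excess copper, then briefly induce PhoA and follow its oxidation by AMS shift over 1 to 20 minutes. If you need more hits, try a DsbA trapping mutant, which does not rely on reduced protein accumulating.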